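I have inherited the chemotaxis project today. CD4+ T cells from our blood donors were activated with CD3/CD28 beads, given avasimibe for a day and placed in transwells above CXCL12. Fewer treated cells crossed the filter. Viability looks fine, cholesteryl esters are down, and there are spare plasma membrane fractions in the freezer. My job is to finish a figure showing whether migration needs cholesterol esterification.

Counts like these come from cells in which two enzymes may be inhibited, since avasimibe suppresses glucosylceramide synthase as well as SOAT. I'll measure hexosylceramide and ceramide in those fractions, then divide each donor's treated hexosylceramide/ceramide ratio by the vehicle ratio. Values consistently below one would suggest synthase suppression. Above all, I need transwells with eliglustat, a selective synthase inhibitor, and pactimibe, another SOAT inhibitor, at matched ester depletion. D-PDMP is too unselective to decide this. If only eliglustat slows migration, I'll favour the synthase. If only pactimibe does, with sphingolipids unchanged, I'll favour esterification.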